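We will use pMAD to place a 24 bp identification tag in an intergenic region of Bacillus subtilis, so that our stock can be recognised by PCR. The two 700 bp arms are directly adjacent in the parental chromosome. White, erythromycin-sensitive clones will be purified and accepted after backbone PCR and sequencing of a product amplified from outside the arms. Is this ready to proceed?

Verification here is confined to the edited site and the vector, and such evidence cannot show that a sequence is missing from an entire genome. That matters in pMAD knockouts, where some clones, by an unknown route, pick up a copy of a formerly single-copy target at another locus. They pass both checks while retaining the gene, so a PCR inside the deleted sequence is required.

For that error to arise, however, there must be something that is meant to be gone. These arms abut, so the edit removes no bases. There is no deleted gene to survive elsewhere and no deleted interval in which to put primers. The claim is that a tag is present at a chosen position, which the sequencing tests directly. I recommend proceeding as written and freezing a backbone-free clone with the correct sequence.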